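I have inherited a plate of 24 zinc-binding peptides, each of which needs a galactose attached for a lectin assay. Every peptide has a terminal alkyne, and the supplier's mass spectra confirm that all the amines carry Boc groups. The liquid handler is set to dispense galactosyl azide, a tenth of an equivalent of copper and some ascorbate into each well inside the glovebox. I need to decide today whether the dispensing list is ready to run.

The routine is to cap the amines and trust catalytic copper, but that can yield nothing with metal-binding peptides. Their remaining groups probably hold on to the catalyst. Zinc binding is warning enough, so I will include 2,2′-bipyridine in the first run. My opening guess is 0.2 equivalents premixed with 0.2 of copper(I) iodide, plus 0.4 of ascorbate. Support for this is slim and other labs' outcomes vary, so I will duplicate a few wells without ligand and compare product formation by LC-MS at two hours before committing the plate.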